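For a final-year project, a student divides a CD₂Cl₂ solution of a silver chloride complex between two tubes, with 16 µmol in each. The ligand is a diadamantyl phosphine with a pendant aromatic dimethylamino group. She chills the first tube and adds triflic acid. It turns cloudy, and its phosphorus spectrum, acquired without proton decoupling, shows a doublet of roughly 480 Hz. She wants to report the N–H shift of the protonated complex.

**1. Does the doublet show that her complex survived?**

No. Both P–H coupling in a phosphonium salt and Ag–P coupling in the desired product can be this large. She should switch on proton decoupling. Collapse to a singlet identifies phosphonium, with the cloudiness explained by AgCl, whose precipitation drives silver loss even in chilled samples.

**2. What should go into the second tube, and why?**

She should add 4 µL of 4 M HCl in dioxane while cooling with dry ice. The added chloride appears to coordinate silver, balancing the ammonium charge within a soluble zwitterion. Substituting HBF₄ is untested but would probably repeat the first outcome.

**3. Suppose that tube gives a featureless phosphorus resonance at −70 °C. What next?**

Breadth alone does not establish silver loss. She should raise the probe to −60 and then −50 °C, looking for a doublet with decoupling on, and confirm the N–H by ¹H–¹⁵N HSQC. Higher temperatures invite decomposition. These limits derive from just one ligand, so she should recool and check that the earlier spectrum returns.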